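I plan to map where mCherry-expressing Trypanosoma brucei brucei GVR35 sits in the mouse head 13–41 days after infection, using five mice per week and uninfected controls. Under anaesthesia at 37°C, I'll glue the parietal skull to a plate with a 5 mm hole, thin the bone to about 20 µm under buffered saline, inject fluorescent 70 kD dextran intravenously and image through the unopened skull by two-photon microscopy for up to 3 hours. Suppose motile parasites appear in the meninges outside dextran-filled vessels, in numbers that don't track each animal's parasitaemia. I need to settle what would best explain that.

Motile, red-fluorescent cells outside labelled vessels are readily identified as living trypanosomes, since autofluorescent macrophages and debris do not swim. The question is whether they were there before surgery.

Thinning could tear small vessels between skull and dura and spill infected blood. To explain the observation, however, bleeding would have to supply most of the parasites seen. Even at 10^7 parasites/ml, blood carries roughly one trypanosome per thousand red cells, so a few dozen parasites would imply tens of thousands of escaped erythrocytes, a visible local bleed. Continuing damage would also produce focal pools of dextran, distinguishable from gradual leakage through normally permeable dural vessels. Spilled numbers should broadly rise with parasitaemia, which they do not. Variable injury could weaken that relationship, but substantial bleeding would still be needed, making this an unlikely explanation under an intact, carefully thinned skull.

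Parasites inside unlabelled vessels are another possibility. However, dextran fills perfused vessels, and cells confined to a blocked vessel or a lymphatic would follow narrow tracks rather than move through the surrounding tissue.

The best explanation is a genuine extravascular population in the meninges, established during infection, whose size reflects local entry, multiplication and clearance rather than the current wave of parasitaemia. Finding parasites in the first images, away from any bleeding and without accumulation over the session, would reinforce this. Their depth relative to skull and dural collagen, seen by second-harmonic signal, should identify the layer, probably mainly the dura. Their presence there does not itself demonstrate invasion of brain parenchyma.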